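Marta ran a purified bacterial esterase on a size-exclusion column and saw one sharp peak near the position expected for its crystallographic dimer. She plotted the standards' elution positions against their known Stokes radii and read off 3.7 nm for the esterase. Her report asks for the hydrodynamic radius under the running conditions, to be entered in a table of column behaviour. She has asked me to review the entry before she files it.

Marta's reading is sound. Trouble arises when elution is converted into a subunit count, because shape and dissociation can make one assembly pass for another, even the one in the crystal. That claim would need sequence and redox checks and direct masses at several concentrations. Her table asks for hydrodynamic radius, which is what the column responds to, and she calibrated against that same quantity. She should confirm that the standards bracket her peak, then file 3.7 nm with the buffer, temperature and load. No further mass measurement is needed.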